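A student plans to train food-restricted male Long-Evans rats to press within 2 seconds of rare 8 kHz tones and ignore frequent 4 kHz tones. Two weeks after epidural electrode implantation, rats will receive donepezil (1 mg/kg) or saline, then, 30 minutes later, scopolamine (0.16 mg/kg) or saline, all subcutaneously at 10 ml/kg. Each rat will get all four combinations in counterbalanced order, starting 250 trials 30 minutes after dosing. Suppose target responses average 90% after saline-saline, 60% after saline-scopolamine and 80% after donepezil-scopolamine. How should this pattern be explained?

Scopolamine impairs performance by blocking muscarinic acetylcholine receptors, and donepezil partly reverses that impairment. Target responses fall by 30 percentage points, and donepezil restores 20 of them, or about two thirds of the loss.

Detecting a rare tone and responding promptly over 250 trials depends on cholinergic support for sustained attention. Scopolamine is a competitive antagonist, so its effect depends on how much acetylcholine is available to compete with it. Donepezil inhibits acetylcholinesterase, allowing released acetylcholine to accumulate and activate more receptors. Recovery is incomplete because some receptors remain blocked at these doses.

One might wonder whether the injections themselves disturb performance, since 10 ml/kg is about 3 to 4 ml for a typical adult rat, given twice. To explain the pattern, that discomfort would have to differ between conditions. Every session involves the same two volumes, however, and the rats still reach 90% after saline alone, so volume does not account for the differences. Counterbalancing likewise spreads practice effects across treatments, and both drugs should be active during testing.

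The remaining donepezil-saline condition will show whether donepezil also changes performance on its own, although a 90% baseline leaves little room for improvement. Presses to the 4 kHz tone and response latencies will help to describe how much of the change lies in discrimination and how much in readiness to respond. The pattern itself is a partial cholinergic rescue of a muscarinic deficit.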